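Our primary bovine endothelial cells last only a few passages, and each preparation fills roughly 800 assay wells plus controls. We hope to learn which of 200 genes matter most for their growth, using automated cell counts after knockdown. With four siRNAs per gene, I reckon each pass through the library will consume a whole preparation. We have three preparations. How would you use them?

You can expect a similarly dependable ranking from 200 wells per pass. Give every gene one well containing equal shares of its four siRNAs, together totaling your usual single-siRNA dose. Do this with two preparations and average the normalized scores. Save the third for fresh sequences against your best candidates, because another identical pass cannot expose off-target effects.

Pooling has not won everywhere. Use spare cells to score some genes pooled and separately, equally replicated, and correlate both with averages from another manufacturer's reagents. Only a clear advantage justifies separate wells.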